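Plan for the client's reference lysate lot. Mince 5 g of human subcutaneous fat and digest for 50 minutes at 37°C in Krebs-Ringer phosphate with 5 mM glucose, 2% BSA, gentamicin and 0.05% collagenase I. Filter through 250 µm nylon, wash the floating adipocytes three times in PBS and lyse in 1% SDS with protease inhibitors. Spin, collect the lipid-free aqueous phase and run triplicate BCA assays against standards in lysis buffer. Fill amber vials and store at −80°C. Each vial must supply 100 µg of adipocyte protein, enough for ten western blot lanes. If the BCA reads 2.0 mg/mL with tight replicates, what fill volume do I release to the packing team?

The arithmetic gives us 50 µL for 100 µg, but BCA records copper reduction by everything in the tube, and we are promising adipocyte protein. The SDS is compatible with the assay and matched in our standards. Glucose and gentamicin should be negligible after washing, and taking a clean aqueous phase deals with most lipid interference. Flotation also removes most stromal and blood cells.

Added protein is harder to dismiss. Collagenase starts at only 0.5 mg/mL, but BSA starts at 20 mg/mL, ten times our final reading. Adipocytes are mostly fat, so we may recover only a few milligrams of their protein, and a floating layer holds medium between its cells.

Suppose we retain 1 mL of liquid at each step. Three tenfold washes would leave just 0.02 mg of BSA, but three fourfold washes would leave about 0.3 mg, perhaps a tenth of our total. Any albumin stuck to cells or taken up by them would add to that. We therefore can't tell from the number of washes whether carryover matters, and tight replicates won't help because every well shares it.

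At 50 µL we have no margin, so any carryover shorts every vial. Fortunately, albumin runs near 66 kDa and can be estimated from a little of the existing lysate.

Let's hold the fill volume until we have run one Coomassie gel of the lysate against BSA standards. Subtract the albumin concentration from 2.0 mg/mL and release 100 µg divided by the remainder, rounded up; for example, 0.4 mg/mL albumin means 63 µL. Carryover is an unproven risk and may be small, but I wouldn't certify 50 µL from BCA alone.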